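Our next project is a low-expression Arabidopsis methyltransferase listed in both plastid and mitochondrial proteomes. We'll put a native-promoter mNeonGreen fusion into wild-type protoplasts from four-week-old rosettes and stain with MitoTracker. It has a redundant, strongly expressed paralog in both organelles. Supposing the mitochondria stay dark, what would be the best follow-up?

Look first at the pairing of a poorly expressed gene with a well-expressed substitute. The substitute's presence can keep the other product below detection in one compartment, even with the laser power turned up. How this happens is unknown, as is how widely it applies.

Dark mitochondria in cells full of the paralog would thus be inconclusive, and could cost your methyltransferase half of its list of locations.

Repeat the transfection in a verified paralog knockout, with wild type in parallel. This is the key comparison because the promoter stays the same. Also try a strong-promoter fusion in wild type. Set background from MitoTracker-only cells of each genotype, match the imaging settings, and record the fraction of positive cells per preparation. Mitochondrial labelling in both tests would back up the proteomics. Measure the methyltransferase transcript in the knockout as well, to see whether compensatory induction contributes.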